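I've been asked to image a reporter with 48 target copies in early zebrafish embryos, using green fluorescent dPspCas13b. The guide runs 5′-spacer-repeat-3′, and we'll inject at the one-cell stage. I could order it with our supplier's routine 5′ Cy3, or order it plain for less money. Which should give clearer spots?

Dim signal from a single bound protein is the obvious worry, but 48 sites let many gather on each transcript.

I would be hanging a dye on something that a protein must recognise, and such additions can get in the way when they crowd the contact. On this guide, Cy3 at the direct repeat's end can abolish labelling, probably by disturbing folding or recognition. But my guide begins with the spacer, so the routine 5′ dye lands on the free end and the repeat stays native.

That placement improves signal-to-noise over plain guide in these embryos. I'll order the standard 5′ Cy3 version, preassemble it at 8.4 µM with 5.6 µM protein, and inject about 1 nL as usual.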